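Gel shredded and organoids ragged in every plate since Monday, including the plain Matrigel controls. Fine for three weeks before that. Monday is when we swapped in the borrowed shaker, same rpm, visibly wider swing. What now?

The borrowed shaker is almost certainly the cause. A wider orbit at the same rpm moves the medium harder, and the timing and damaged Matrigel controls both fit excess shear. Get the original back if you can, or turn this one down today.

Find both orbit diameters in the manuals, or tape a pen to the platform and let it trace on paper held still against it. As a first estimate, multiply the old rpm by the square root of the old orbit divided by the new one. Going from 10 to 25 mm, for example, takes 90 rpm down to about 57. That matches acceleration rather than shear exactly, so start a little lower. If you can't find the old orbit, try 60% of your usual speed. Keep the fill volume the same and watch a spare plate: droplets should drift gently without striking the walls or piling up in the centre.

To confirm, run spare organoids in fresh droplets for two or three days at the reduced speed, at the current speed and without shaking. If only the current speed shreds them, you have your answer. If the gel holds but the tissue looks worse on the shaker, check the temperature in a dish of water on the platform, as some motors run warm. Only if the static droplets also fall apart would I chase the gel lot or medium.

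Meanwhile, move the damaged organoids into fresh medium with a wide-bore tip, leaving the debris behind, and give them a day or two of gentle movement. Re-embed those that have lost their gel, if they still need it, and let them sit static for a day before shaking again. Smooth edges returning within a week are a good sign, while any that keep shedding or disintegrating can go. Record this batch as shear-exposed, and start a replacement now if you need it for quantitative comparisons.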